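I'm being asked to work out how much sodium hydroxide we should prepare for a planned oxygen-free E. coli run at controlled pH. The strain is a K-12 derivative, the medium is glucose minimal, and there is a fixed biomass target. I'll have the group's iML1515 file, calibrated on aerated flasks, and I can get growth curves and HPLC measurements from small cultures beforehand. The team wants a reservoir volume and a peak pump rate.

Base demand follows acid production, and acid production follows how much glucose the cells ferment for ATP. So my answer rests heavily on the file's maintenance terms. If I simply shut off oxygen, I'm assuming that the aerobic values still hold.

They don't in NCM3722 derivatives on glucose minimal medium. There, iML1515 needs roughly 70 mmol ATP/gDW/h of maintenance in fast aerobic growth, but only about 20 anaerobically, with almost no slope. Too much maintenance would inflate my glucose, acid and base estimates together. Other labs' results are mixed, so I need to check our strain before changing anything.

First I'll get growth, glucose uptake and succinate secretion from one fast anaerobic culture at the run's pH. I'll close oxygen, fix growth and succinate, and minimise glucose uptake with our current parameters. If that lands within error of the measurement, they stay for this condition.

If it misses, I'll ask for the same measurements at several growth rates, set by glucose uptake. I'll write maintenance as aμ + b and adjust a and b until the minimum uptakes match. Both must be free, since multiplying the old line by a factor preserves its shape. I don't need to settle whether inefficient respiration or futile cycling explains the gap, because the refit works either way.

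If those cultures can't be had, my first try will be a near zero and b near 20 mmol/gDW/h, varying both to get a provisional range.

Then I can size the equipment. At the planned growth rate μ, I'll take the model's net proton secretion, h, in mmol/gDW/h, and check the predicted acids against the HPLC. Total base in mmol is about (h/μ) × grams of biomass formed. Peak demand in mmol/h is h × final grams of biomass. Dividing each by the base molarity gives mL and mL/h.

I'll specify the reservoir and pump from whichever parameters reproduce anaerobic uptake, plus our usual margin.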